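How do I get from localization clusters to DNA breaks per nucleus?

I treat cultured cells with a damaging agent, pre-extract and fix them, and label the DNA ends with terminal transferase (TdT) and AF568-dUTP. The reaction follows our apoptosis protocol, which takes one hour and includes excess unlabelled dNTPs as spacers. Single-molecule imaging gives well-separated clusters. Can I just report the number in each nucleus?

Best answer: That number would probably be too low. TdT seems to add natural nucleotides much faster than bulky fluorescent ones, leaving some ends with completely dark tails. Apoptosis scoring tolerates this, but counting does not.

Label fresh coverslips with 50 µM dye-dUTP and only 10 µM total dNTPs for about 12 hours at 37 °C, keeping them dark and humid. These conditions rest on limited, qualitative evidence, so vary dNTP concentration and time on identically damaged cells. Work where background-subtracted counts plateau and a no-TdT control stays low.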